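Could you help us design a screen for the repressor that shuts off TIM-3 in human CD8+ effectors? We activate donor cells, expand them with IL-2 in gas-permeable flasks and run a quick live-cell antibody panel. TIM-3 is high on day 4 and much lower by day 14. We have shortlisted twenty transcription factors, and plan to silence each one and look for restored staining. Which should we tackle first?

First establish that anything is being shut off. Your panel detects exposed TIM-3, and late effectors can accumulate the protein internally while showing less outside. You might be seeking a repressor for something that is increasing.

1. On both days, prepare duplicate wells per donor with CD8 and fixable viability stains. Saturate surface TIM-3 on ice, wash, fix, permeabilize and block.
2. Add the same conjugate to one well for 30 minutes, at a dose titrated against TIM-3-negative cells. Add buffer to its twin, then wash both twice.
3. Deduct matched fluorescence-minus-one medians. The restained well gives total signal T, and its twin gives surface signal S. Compare late with early for each.
4. Back this up with whole-cell immunoblots and qPCR, since the assay needs validating and the pattern is not widely confirmed.

If T and mRNA fall, proceed with the screen. If T rises as S falls, investigate localization by confocal microscopy instead. Include surface CEACAM1, which may help maintain TIM-3 at the membrane, although direct binding is disputed.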